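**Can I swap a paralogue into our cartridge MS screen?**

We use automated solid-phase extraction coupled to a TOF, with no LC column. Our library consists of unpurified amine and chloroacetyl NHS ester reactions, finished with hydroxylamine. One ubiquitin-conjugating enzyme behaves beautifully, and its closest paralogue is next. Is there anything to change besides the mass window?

Check the quench first. Carried-over hydroxylamine can erase one protein's signal while sparing its paralogue, and desalting afterwards may not rescue it. No universally safe concentration is known.

Incubate the newcomer under full screening conditions with DMSO, hydroxylamine alone, and amine-free reactions with and without quench. Compare absolute intensities and adducts. If hydroxylamine lowers the signal, screen unquenched material, provided its blank stays mostly unmodified (watch for +76 Da). If that blank is heavily modified, use less ester or purify. Keep reagent-only wells, discard multiple labellers, and verify hits after purification.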